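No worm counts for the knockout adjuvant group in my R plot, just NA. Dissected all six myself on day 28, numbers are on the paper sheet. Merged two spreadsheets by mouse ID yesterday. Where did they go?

Most likely the IDs for those six differ between the spreadsheets, so the merge kept the mice and filled their counts with NA. Losing a whole group suggests a consistent difference, such as KO_Adj1 versus KO-adj1, a trailing space or dropped leading zeros.

Open the original counts spreadsheet first. If the numbers are absent, they were never entered or you have an older version, so type them in from the paper. If they are there, run dplyr::anti_join(counts, mice, by = "mouse_id") with your own names, then swap the two tables to see both spellings. Correct the IDs in your script and merge again.

If the IDs match, look at those rows straight after import. Missing rows suggest another tab or a restricted import range. Entries such as "85 worms" become NA under as.numeric(), so move any notes to their own column. Also look for worms.x and worms.y after merging, as the counts may be in the column you aren't plotting.

If NA is actually the label on the plot's axis, the counts are probably fine and the group name doesn't match the levels you gave factor().

Once it is fixed, check all six against the paper, confirm there is one row per mouse, and photograph the sheet. Don't replace NA with zero, which would make those mice look fully protected.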